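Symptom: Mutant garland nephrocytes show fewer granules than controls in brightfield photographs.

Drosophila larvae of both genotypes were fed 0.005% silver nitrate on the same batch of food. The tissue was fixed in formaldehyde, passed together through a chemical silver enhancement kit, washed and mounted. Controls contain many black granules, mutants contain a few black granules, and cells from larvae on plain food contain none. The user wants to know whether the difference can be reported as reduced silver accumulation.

Assessment: A misleading shortage of granules can occur when fixed cells are photographed with their silver inclusions still undeveloped. Those inclusions may be yellowish and hard to see, and about 10 seconds of mercury-lamp light through a DAPI cube, given equally to all samples, turns them brown.

These preparations, however, have been chemically enhanced. That process has already deposited metallic silver, and the granules are black in both genotypes. There is no pale material awaiting development that would justify adding a UV step. The samples were also processed together, and the clear plain-food cells argue against nonspecific deposits from the kit.

Action: Continue with normal brightfield imaging. Choose camera settings on a control and retain them throughout. Collect several focal planes per cluster and merge them so that deeper granules are included. Score cells from several larvae of each genotype, preferably blind.

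If the difference holds, report fewer silver granules in the mutant, without treating blackness as a measure of silver mass. To help distinguish defective uptake from defective delivery to lysosomes, follow up with a short fluorescent dextran pulse.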